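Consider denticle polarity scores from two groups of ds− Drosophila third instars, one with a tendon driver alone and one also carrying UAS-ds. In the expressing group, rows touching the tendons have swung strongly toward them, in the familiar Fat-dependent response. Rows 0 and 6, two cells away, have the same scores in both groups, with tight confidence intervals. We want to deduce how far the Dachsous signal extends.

Write a row's expressing score as B + S + N, where B is its baseline, S is signalling and N is any other transgene effect. Subtracting the baseline leaves D = S + N. A range is overestimated when N makes a distant D nonzero. Separating the terms then requires the same transgene in ft− larvae, with their own baseline. Here, however, D is effectively zero two cells out, so there is no distant shift to misattribute. The usual reading of the farthest altered row stands, giving a detectable range of one cell.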